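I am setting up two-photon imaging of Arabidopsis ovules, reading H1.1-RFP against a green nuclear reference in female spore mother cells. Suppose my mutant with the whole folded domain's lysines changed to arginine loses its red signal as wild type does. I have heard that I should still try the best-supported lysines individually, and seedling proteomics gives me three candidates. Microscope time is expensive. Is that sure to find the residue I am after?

It is not certain that your three candidates include the right residue, but testing them singly does get around the problem with the block. In this protein and cell type, a large folded-domain block is cleared normally while one of its substitutions alone leaves the histone in place. A green reference channel cannot expose that hidden effect. You also need not settle why it happens, since single-site tests work whether the block is unstable, poorly expressed or removed by another route.

Make three reporters, each with one candidate changed to arginine. Seedling proteomics is a reasonable basis for choosing them. Raise several independent lines per construct, have someone code the samples, and measure red against green at the stage when wild type is depleted. Sequence any line that is unexpectedly negative.

A required lysine should show up as persistence in most lines of its mutant. Book your first session for wild type, the block and the top-ranked single mutant. Follow that site if it persists, and otherwise image the other two before moving to small combinations.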